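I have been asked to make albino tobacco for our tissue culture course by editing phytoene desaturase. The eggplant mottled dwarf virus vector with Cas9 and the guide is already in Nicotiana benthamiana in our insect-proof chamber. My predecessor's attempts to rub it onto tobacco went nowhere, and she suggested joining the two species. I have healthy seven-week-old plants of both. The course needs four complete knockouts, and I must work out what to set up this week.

My instinct is to put tobacco on top, where a growing shoot should draw virus through the phloem. However, tobacco gives roughly triple the editing as the rootstock, probably through more extensive infection. The support for this is narrow, so I will measure editing before committing to culture.

I will decapitate the tobacco, keep several leaves and buds, and insert a wedge of healthy N. benthamiana. After seven days of healing, I will rub fresh infected sap onto two scion leaves and rinse. The tobacco side shoots should show symptoms about four weeks later. A week after that, I will sequence both homeologs from young symptomatic leaves and culture the most edited ones.

I must not mistake leaf editing for plant yield. Infected cells seem to regenerate poorly, so leaves at 60% should give around 30% edited plants. Budgeting one complete knockout in seven, I need 28 regenerants on average and will raise 50. I will genotype green plants too, since they can carry edits, and test for virus separately by RT-PCR.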